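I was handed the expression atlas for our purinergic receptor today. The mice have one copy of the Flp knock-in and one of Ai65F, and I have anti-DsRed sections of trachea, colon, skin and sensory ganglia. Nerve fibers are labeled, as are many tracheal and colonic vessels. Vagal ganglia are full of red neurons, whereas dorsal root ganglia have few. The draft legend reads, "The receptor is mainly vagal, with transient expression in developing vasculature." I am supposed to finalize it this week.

Every slide comes from a mouse with both alleles, so nothing tells me which label needs Flp. Ai65F alone can light up tracheal, gut and bladder vessels. The antibody only confirms tdTomato, and background would recur across animals too. I will mark the vessels as probable background and remove the developmental claim.

My first request is for driver-negative littermates with one reporter copy, stained and imaged identically in all these tissues. I will compare nerves and vessels separately and exclude anything shared. Vascular expression would then need in situ evidence. This background is not well characterized, so clean controls would reopen the question.

"Mainly vagal" worries me too, since the cross could be missing most spinal neurons that express the receptor. I need agonist responses from labeled and unlabeled cells in both ganglia. Dividing labeled responders by all responders gives sensitivity, and dividing them by all labeled cells gives predictive value. If spinal sensitivity is poor, I will repeat the assay in intact ganglia and ask for a second reporter.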